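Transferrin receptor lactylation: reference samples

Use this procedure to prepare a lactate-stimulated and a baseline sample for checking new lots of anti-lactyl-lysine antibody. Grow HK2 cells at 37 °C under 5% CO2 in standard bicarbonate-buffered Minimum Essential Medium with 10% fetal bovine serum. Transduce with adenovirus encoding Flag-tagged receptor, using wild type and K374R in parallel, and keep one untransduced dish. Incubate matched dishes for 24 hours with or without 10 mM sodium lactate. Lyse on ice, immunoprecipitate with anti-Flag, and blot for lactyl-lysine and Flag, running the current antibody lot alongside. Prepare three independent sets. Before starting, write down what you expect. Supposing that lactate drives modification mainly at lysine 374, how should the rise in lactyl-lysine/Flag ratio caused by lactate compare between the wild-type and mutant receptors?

The comparison depends on whether the signal in the mutant lane really comes from mutant protein. Transferrin receptor is a disulfide-linked dimer, so Flag-K374R can pair with endogenous receptor and bring it down with lysine 374 intact. That partner will run at almost the same size and add lactyl-lysine signal, and your untransduced dish won't reveal it. To erase the difference, though, nearly every tagged chain would need an endogenous partner. Adenoviral expression usually puts the tagged protein in considerable excess, so I would expect only a modest residual signal.

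The other consideration is that your baseline isn't lactate-free, because serum supplies some and the cells make more. Over 24 hours in this low-glucose medium, that probably amounts to a few millimolar as a rough estimate. Adding 10 mM is still a substantial step, and the sodium salt won't appreciably acidify the medium. Background lactate may reduce the fold change, but it should do so without obscuring the difference between constructs.

I would write down that lactate clearly raises the lactyl-lysine/Flag ratio for wild type, while K374R shows a much smaller rise or none. Arginine cannot be lactylated at that position, so any remaining response would come from other lysines or co-precipitated endogenous receptor. The mutant may also start lower, so compare the absolute increases in the ratio, since fold changes from a faint band can mislead. A good new antibody lot should reproduce the current lot's pattern, with the strongest signal in lactate-treated wild type and no receptor band from the untransduced dish.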